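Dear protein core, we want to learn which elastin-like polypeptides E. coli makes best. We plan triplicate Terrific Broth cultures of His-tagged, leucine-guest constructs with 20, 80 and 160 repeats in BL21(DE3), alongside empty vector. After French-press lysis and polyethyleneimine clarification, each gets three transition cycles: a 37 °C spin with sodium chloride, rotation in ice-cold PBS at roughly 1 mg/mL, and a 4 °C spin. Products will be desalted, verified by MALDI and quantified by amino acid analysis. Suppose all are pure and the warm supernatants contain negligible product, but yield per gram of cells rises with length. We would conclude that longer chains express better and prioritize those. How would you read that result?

What we measure at the end is the amount expressed multiplied by the fraction recovered, so the ranking holds only if recovery is reasonably similar across lengths. The obvious worry is that short chains have higher transition temperatures and escape the warm spin, but the nearly empty warm supernatants dismiss that. Amino acid analysis avoids length-dependent dye or absorbance responses, and MALDI and purity make truncations or contaminants unlikely explanations.

That leaves the material we never examined, namely the lysis debris, the polyethyleneimine pellet, the cold pellets and anything lost during desalting. Leucine makes these polymers very hydrophobic, so we cannot assume that they dissolve completely on ice. Simple transition behavior predicts greater cold losses for long chains, which would make our trend an underestimate. However, redissolving also depends on how the aggregates pack and age, and the tag is a much larger share of the shortest construct. That chain could form persistent aggregates, though results on this differ between labs, and at roughly 9 to 10 kDa it is also the most vulnerable during desalting.

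Even modest differences compound. As a rough illustration, recovering 60 percent versus 90 percent per cycle creates more than a threefold gap after three cycles, with identical expression. Both products would still be pure, and both warm supernatants empty. We should also remember that equal numbers of chains give nearly eight times the mass at 160 repeats as at 20.

I would read the result as showing that longer constructs give more purified mass by this procedure, which justifies prioritizing them if that is the goal. Before claiming better expression, I would add one check: quantify product in whole cells dissolved in denaturant, using an anti-His blot calibrated with each purified construct spiked into empty-vector lysate, and report both mass and moles. The trend may well hold, but I am fairly sure that these yields alone cannot exclude unequal recovery.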